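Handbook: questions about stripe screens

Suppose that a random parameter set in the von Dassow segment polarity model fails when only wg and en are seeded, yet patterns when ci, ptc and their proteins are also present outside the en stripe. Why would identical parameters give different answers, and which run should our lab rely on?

Starting values decide the outcome, and zeros lose most workable sets. The mechanism is unsettled: zeros may provoke large early swings, or preloaded CN may keep en off where needed.

1. Solve steady-state ci, CI, CN, ptc and PTC without EN or HH for every set, since levels depend on parameters.
2. Load them outside the en stripe only, because ci and ptc precede en but EN represses ci.
3. Seed the stripes, equilibrate WG and leave the rest at zero. Rely on this run, which succeeds about six times as often.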